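An electrophysiologist would expect an inhibitory hormone simply to quieten a channel. I've been reading that angiotensin II seems to leave smooth muscle's calcium-activated potassium channels untouched, since they're nearly silent anyway and it also raises calcium. Its inhibition emerges once calcium is held high.

Bonds gluing a vesicle to another membrane mislead too. Bleach a patch of them and no fresh ones drift in, yet they move aside intact when an osmotic shock forces blisters open. In each case, the property shows only when the system is pushed.

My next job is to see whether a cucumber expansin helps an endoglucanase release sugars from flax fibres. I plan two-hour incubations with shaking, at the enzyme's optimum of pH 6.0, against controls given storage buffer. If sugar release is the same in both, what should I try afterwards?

I'd have examined just one unstressed state, where assistance may be superfluous. My optimum could be the quiet cell or the unstretched bond, and I might abandon a good expansin. I can only suspect so for these proteins, but EXLX1, a bacterial expansin, has no clear effect on the cellulose-grafting enzyme HTG at its optimum of 5.5. It helps most at 4.5 and moderately at 6–6.8.

So I'll scan pH, preferably in the first run. I can't predict which side will respond, so I'll take 4.5, 5.2, 6.0 and 7.0, provided activity stays measurable, each in triplicate with and without expansin. I'll compare linear rates by difference and ratio, then check that any gain rises with dose and survives excess albumin.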